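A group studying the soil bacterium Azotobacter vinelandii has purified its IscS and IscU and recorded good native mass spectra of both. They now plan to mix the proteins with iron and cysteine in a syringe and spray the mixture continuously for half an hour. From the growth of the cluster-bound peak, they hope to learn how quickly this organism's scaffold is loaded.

A continuously infused reaction takes place in its spray buffer, so every rate it yields depends on that buffer.

Let f be cluster-bound IscU signal divided by total IscU signal. If both forms ionize similarly, then early in the reaction f ≈ b × k × t. Here t is time since mixing, k is the initial fractional loading rate in Tris/NaCl, and b is the relative activity in the spray buffer. The spectra supply only the product b × k, which has two consequences.

First, b must be large enough for assembly to be seen. The customary ammonium acetate inhibits IscS-driven assembly, so use deoxygenated 200 mM ammonium formate, pH 8.0.

Second, b needs its own measurement, because formate is also partly inhibitory and the loss may vary between species. Follow matched anaerobic reactions at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Calculate ε = A/(IscU concentration × path length), and estimate b as the initial formate slope divided by the initial Tris slope.

Check that f follows the optical formate curve, and report the rate as specific to formate.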